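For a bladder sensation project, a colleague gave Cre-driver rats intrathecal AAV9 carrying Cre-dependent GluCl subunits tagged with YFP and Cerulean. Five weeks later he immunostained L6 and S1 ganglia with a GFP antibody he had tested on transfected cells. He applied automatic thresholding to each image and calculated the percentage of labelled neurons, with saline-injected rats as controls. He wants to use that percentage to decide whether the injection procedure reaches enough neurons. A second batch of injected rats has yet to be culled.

He should hold off changing the injections, because this percentage may reflect detection as much as delivery. Intrathecally delivered GluCl fusions can yield too little protein per neuron for antibodies to distinguish expressing cells. Software will still choose a threshold, and the resulting count is likely to be low. Transfected cells show that the antibody binds, but cannot show that the ganglia contain enough target.

The second batch should be scored by amplified in situ hybridisation, which detects the transcript however little protein accumulates.

1. Obtain an RNAscope kit, an eGFP probe checked against both tags, a negative-control probe and a rat positive-control probe before culling.
2. Give Cre-negative rats the same vectors and the same expression time. Saline controls cannot reveal Cre-independent leak.
3. Fix and cryosection ganglia and spinal cord, working RNase-free.
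4. Apply hydrogen peroxide and protease, then hybridise for two hours at 40°C. Put matching sections through with each control probe, using the positive one to confirm intact RNA.
5. Amplify, develop with a tyramide fluorophore or Fast Red, and label neurons with a marker.
6. Hold imaging settings constant and measure intensity within each neuronal outline. Replace the automatic thresholds with one cutoff, the negative-probe background mean plus two standard deviations.
7. Divide neurons above the cutoff by all those measured, aiming for 300 or more per rat in both genotypes.
8. Compare positive cells' sizes with the intended population, and inspect the cord for spread.

The result describes neurons with mRNA for at least one subunit, and does not demonstrate working channels.

The warning about antibodies comes from qualitative experience in mice, so its importance in rats is uncertain. He can check by staining sections adjacent to the hybridised ones. If stained positives are clearly distinct and the counts agree, antibodies will serve for later batches.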